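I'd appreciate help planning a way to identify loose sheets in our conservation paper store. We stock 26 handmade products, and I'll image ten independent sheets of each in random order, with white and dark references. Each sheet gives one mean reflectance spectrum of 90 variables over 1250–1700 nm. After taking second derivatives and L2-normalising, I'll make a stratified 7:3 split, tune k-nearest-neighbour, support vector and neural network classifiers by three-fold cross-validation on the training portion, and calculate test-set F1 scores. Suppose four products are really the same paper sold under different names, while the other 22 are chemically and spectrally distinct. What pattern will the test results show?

I'll begin with the counts. Each product contributes seven training sheets and three test sheets, giving 182 and 78 in total. If the scores ended up misleading me despite good references and a clean split, what could have caused it?

My first suspect is overfitting, with 90 variables and so few sheets per class. But neighbouring wavelengths are strongly correlated, tuning stays within the training portion, and both preprocessing steps act on each spectrum separately. A model that memorised noise would gain nothing on the test sheets. Guessing among 26 labels is right only about 4% of the time, so chance cannot produce high scores across the collection. It can flatter one of the four identical products, because three test sheets give a very coarse score.

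My second suspect is something that follows the product name without belonging to the paper itself, such as moisture from its storage position. This range includes a water band near 1450 nm, and the references would not remove that difference. To separate the four names, though, it would have to be consistent within each and exceed the variation between handmade sheets. With independent sheets, one store and random imaging order, I think that is unlikely.

I therefore expect the 22 distinct products to have F1 scores at or near 1, with errors concentrated in a four-by-four block of the confusion matrix. The 12 test sheets in that block will be recognised as the shared paper but assigned among its names essentially at random, so about three will be correct. Those products should average an F1 of roughly 0.25, with individual scores ranging from zero to occasionally 0.6 or more. Overall accuracy and macro F1 should be roughly 0.88 at best on average, with the same block appearing for all three classifiers. Merging the four labels should bring performance close to 1.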